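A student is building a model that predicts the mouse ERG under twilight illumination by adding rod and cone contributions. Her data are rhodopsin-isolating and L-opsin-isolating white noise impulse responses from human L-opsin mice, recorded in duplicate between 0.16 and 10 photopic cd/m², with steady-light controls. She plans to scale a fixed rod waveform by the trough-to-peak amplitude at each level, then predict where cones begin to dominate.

**1. What could make her predicted crossover wrong?**

The model assumes that every rhodopsin response has the rod shape. Between about 2.5 and 10 cd/m², she should instead expect something like the negative of the cone response, only slightly smaller. Trough-to-peak amplitudes conceal this, so the model would insert a substantial ordinary rod component where none was observed.

**2. How should she choose the levels that supply rod weights?**

Before picking peaks, she should check each trace against the control noise, then correlate it with the dimmest rod trace and the negated cone trace for that luminance. She needs signed r, because r² scores a waveform and its mirror image equally. Only normal rod shapes supply amplitudes and latencies. Inverted levels are reported apart, unaltered, and a crossover cannot be read from the rod curve within that range.

**3. Can she assume the same boundary in every dataset?**

No. Findings elsewhere are mixed, and the mechanism is unproven. She should locate any reversal in her own recordings and test whether the duplicates agree point by point.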